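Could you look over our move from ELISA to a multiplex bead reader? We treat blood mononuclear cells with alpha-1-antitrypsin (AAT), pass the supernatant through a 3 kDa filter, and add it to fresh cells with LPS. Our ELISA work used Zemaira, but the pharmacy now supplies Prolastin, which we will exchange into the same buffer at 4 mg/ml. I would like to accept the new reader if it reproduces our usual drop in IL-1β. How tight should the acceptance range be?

That drop arises when AAT-treated cells yield a small, still unidentified mediator, whose activity tracks the free thiol on AAT's Cys232. Zemaira is purified with a reducing step and is thiol-rich. Prolastin is thiol-poor, and buffer exchange cannot uncap its cysteine. Expect little or no drop with it, which would make a perfectly good reader fail your test. Any success in ATP-triggered assays is no reassurance, because the ranking there is reversed.

1. Before setting a range, run a fluorimetric thiol assay on both products after buffer exchange. Divide blank-corrected thiol molarity by protein molarity, about 77 µM at 4 mg/ml.
2. Choose material resembling your known active lot, since no cutoff is validated.
3. Make filtrates from both products without serum, and compare them within donors after six hours with 1 µg/ml LPS.
4. Split each culture supernatant between ELISA and beads, and base acceptance on their agreement for IL-1β. Expect TNF, IL-6 and IL-8 to be unaffected.

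The evidence rests on few donors, so keep the Prolastin arm to check for a small effect.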